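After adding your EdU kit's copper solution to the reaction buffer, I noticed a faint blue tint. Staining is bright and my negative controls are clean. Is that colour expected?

Yes, a faint blue tint is expected. Copper(II) ions are blue in solution, and the shade can deepen a little when they bind components of the buffer. With bright staining and clean negative controls, your reaction is working and there's nothing to change.

The colour may fade or shift when you add the reducing agent, which generates the copper(I) that drives the click reaction, and the dye azide can add its own tint. Keep following the protocol's order of addition and use the complete cocktail within about 15 minutes.

The colour worth watching is that of the reducing agent stock. If it turns yellow or brown, it has oxidised and should be replaced. Freezing it in single-use aliquots at −20°C helps keep your staining consistent.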